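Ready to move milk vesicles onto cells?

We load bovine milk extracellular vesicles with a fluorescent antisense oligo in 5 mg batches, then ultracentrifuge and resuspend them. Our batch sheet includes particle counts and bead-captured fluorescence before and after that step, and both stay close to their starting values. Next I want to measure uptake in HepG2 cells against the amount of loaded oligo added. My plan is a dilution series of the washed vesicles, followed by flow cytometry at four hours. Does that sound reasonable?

Yes, go ahead with the washed vesicles. The time to distrust that spin is when someone loads only tens of micrograms and never checks what comes back. They can lose practically the whole vesicle signal and mistake that for failed delivery, so they are better off dosing the unwashed mixture beside a matching concentration of free oligo.

Your batch sheet settles the question. You are working with milligrams, and both the particles and their fluorescence are still there after pelleting. You also want uptake as a function of loaded dose, which requires removing the unbound oligo anyway.

Keep your cleanup as it is. Measure the oligo in the final suspension against a standard curve, treating samples and standards with the same detergent to limit quenching differences, and make your dilutions from that value. Include untreated cells, oligo alone at corresponding doses, and a lipofection control. At four hours, wash the HepG2 cells and record fluorescence intensity and the positive fraction. Describe the result as uptake, since cytometry alone cannot show release into the cytosol.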